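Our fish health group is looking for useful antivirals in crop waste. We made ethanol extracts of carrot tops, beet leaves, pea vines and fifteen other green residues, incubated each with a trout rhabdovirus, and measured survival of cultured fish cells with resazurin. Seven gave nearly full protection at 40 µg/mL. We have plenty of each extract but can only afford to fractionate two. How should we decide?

Each survival reading reflects everything the ethanol extracted, and from green waste that usually includes pheophorbide A, formed as chlorophyll breaks down. Traces can account for all the protection against an enveloped virus like yours, even in darkness. Survival rankings therefore reward pigment, yet it is too widespread to justify excluding every residue containing it. Work out its contribution instead.

1. Determine its mass fraction in every extract by HPLC at 650 nm, calibrated with authentic material.
2. Assay pure pheophorbide A in three independent runs, matching your virus, cells and lighting. Use up to twenty concentrations, crowded around the steep region. Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 gives half protection and h is the slope.
3. Run dilutions of each extract with virus-free viability wells alongside. Toxicity can push protection below prediction, and stimulated metabolism can lift it above 100%.
4. At each dose, compute c = dose × mass fraction, then excess = measured protection − P(c). This number drives your decision.
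5. Compare at the lowest strongly protective, non-toxic dose within a dose-dependent response. If P(c) approaches 100%, dilute further, because saturation conceals other actives.
6. Retain extracts above 80% protection whose excess is significantly positive, allowing for error in both terms. Estimate noise from controls, starting from about ten percentage points. With negligible pigment, compare against zero plus noise.
7. Take the two largest excesses, breaking ties by lower effective dose.
8. Partition these between ethyl acetate and water, then fractionate. Repeat the comparison at both stages, since the pigment concentrates unevenly.
9. Use LC-MS to find features enriched in fractions with excess relative to inactive neighbors, and test the pure candidates.

Excess may come from tannins, other chlorophyll products or synergy, and this approach has not been shown to deliver new antivirals. Evidence is limited and mixed across laboratories, so use step 2 to check it for your virus. If the pigment is inactive at your extracts' levels, the correction adds little.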